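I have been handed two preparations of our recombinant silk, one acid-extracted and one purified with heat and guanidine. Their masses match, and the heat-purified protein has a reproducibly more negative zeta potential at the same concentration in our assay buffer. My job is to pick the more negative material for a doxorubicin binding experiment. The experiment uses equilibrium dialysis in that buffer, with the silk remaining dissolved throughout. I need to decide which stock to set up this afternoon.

A hasty answer would wrongly pick the acid stock by borrowing a lesson from silk spheres. I remember that acid silk that skips guanidine can become the more negative material after phosphate salting-out. That reversal requires assembly, however, and my protein stays dissolved in the buffer where it was measured. The readings already describe what the drug will encounter. I will take the heat-purified stock, run the dialysis as planned, and calculate bound drug by subtracting the free concentration from the total in the protein chamber.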